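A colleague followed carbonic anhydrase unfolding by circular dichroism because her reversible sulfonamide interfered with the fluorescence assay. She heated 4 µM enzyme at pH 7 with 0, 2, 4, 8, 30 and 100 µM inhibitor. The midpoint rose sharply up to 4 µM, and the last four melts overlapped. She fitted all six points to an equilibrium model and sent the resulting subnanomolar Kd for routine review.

The reported affinity is probably too weak. Her model requires extra inhibitor to keep raising the midpoint, and it accommodates the overlapping melts by enlarging Kd. Extremely tight reversible binders can level off at 1:1, possibly because the complex cannot equilibrate during the ramp. Changing the detector does not remove that problem.

She should measure active enzyme carefully and fill in the range from 2 to 8 µM. She should then constrain the depletion model to the inhibitor-free midpoint and the first saturated one, leaving higher doses on the plot only. At that anchor, Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku), where Lt and Pt are total inhibitor and enzyme, and Ku is the free enzyme's unfolding constant at Tm. The binding enthalpy then gives Kd at the reporting temperature through the van 't Hoff equation.

Because this treatment is empirical and little tested, she also needs a pH 5 series, with its own unfolding parameters. Binding is weaker there, but correcting for sulfonamide and zinc-water protonation should give intrinsic constants within about twofold of each other. A larger gap leaves her estimate unconfirmed.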